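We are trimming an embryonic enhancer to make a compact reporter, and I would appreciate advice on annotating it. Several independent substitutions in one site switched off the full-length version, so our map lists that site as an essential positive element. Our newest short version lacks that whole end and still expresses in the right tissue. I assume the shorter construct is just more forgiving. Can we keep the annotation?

Your short version works without the very site you call essential. Confirm that beside the full-length and substituted constructs, scoring pattern, intensity and expressing embryos among all transgenics. Include a second truncation endpoint. If it holds, the remainder can function without that input, however many substitutions agree.

Two explanations then need testing. First, the mutated region may assemble a defective complex that blocks the rest. In the full-length enhancer, invert roughly 50–80 bp around the site, with and without a substitution, and repeat with shifted junctions. Recovery in the mutant supports this explanation as long as the unmutated inversion is active. The precedent is slim, so do not count on rescue.

Second, trimming may have discarded a real activator along with an adjacent repressor. Mutate the neighboring sites, each alone and combined with the original substitution, especially if inversion fails. Higher or recovered expression suggests such a pair.

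Meanwhile, annotate the site as sensitive to substitution, within a region dispensable in this reporter. Only endogenous editing can show whether the gene needs it.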